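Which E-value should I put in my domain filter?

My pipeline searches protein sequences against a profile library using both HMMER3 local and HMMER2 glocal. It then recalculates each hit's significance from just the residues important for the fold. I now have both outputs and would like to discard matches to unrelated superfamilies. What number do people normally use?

The usual choice is one threshold, such as 0.1, but that is too lenient and treats the programs unequally. After rescoring, expect it to pass around half of HMMER2's reported wrong-superfamily hits and some four-fifths of HMMER3's.

You need two numbers. Search and rescore sequences of known superfamily, sort each program's wrong hits by increasing E-value, and cut each list at the fraction you will tolerate. HMMER3's threshold will probably be a hundredfold to a thousandfold smaller. That gap is only a provisional guide, so test both thresholds on superfamilies you set aside.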